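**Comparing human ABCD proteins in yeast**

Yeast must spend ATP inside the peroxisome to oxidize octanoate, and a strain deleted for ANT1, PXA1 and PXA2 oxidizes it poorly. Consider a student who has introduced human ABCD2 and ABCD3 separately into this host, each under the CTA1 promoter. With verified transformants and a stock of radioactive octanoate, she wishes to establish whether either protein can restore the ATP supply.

Her decisive choice is the growth medium. She should culture both transformants and a vector control overnight at 28°C on 2% ethanol, omitting fatty acids and Tween 80, and then compare oxidation per cell. Sufficient β-oxidation develops under these conditions.

Conventional oleate induction conceals both activities, even after washing, apparently because oleoyl-CoA competes with ATP for the transporters. Excluding that substrate therefore takes priority over maximal induction. This explanation has yet to be confirmed with purified proteins, but she can test its prediction that oleate supplements will weaken the rescue.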